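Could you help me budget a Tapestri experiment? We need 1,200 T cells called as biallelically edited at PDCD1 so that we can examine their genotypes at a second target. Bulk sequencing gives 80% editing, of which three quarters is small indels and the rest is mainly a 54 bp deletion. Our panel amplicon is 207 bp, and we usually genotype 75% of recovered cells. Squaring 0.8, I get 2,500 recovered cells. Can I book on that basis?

I would budget for about 4,500, because the instrument may report much less editing than you have. Your 54 bp deletion leaves a 153 bp product. Deletions above roughly 40 bp that leave less than about 170 bp can be poorly detected in droplets, even though both primers still bind. A biallelic cell carrying one may then be miscalled or left uncalled.

Start from the small indels alone: 0.80 × (1 − 0.25) = 0.60. That treats missed alleles as unedited. If the software excludes them, the rate becomes 0.60 / (1 − 0.80 × 0.25) = 0.75, but budget on the lower value. Keeping your assumption of independent alleles as a placeholder, you need 1,200 / (0.60² × 0.75), or about 4,450 cells.

Before booking everything, sequence one sample both ways and see whether the 54 bp deletion holds its bulk frequency. This matters because the discount rests on sparse evidence and may prove unnecessary for your amplicon. Alleles are often not edited independently, so make the final count 1,200 divided by the product of the pilot's biallelic fraction and its genotyping rate.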